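One participant's darkened scan can erase a region from a whole group's brain map. EEG equipment dims the image, and software excludes dim tissue, so cortex that was never tested appears inactive.

In algal oil droplets, a true coat protein can fail an enrichment cutoff, possibly because contaminants dilute it. Both filters assume that everything real looks typical, and later analysis inherits their omissions.

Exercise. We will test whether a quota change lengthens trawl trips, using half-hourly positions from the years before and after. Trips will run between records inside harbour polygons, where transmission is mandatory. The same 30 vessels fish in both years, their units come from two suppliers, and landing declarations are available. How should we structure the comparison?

Solution. The model's observations come from an all-or-nothing filter, and no later statistics can restore what it omits. The polygon is our mask or cutoff, and unreported harbour stays are its casualties. Each merges two trips, so a year with more silence could falsely appear to have longer ones.

Rebuild the trips before comparing years within vessels. Mandatory reporting notwithstanding, approximately one in eight can lack a harbour record at an end, and flagged trips remain unresolved. Calculate each gap minus the steaming time into port and out again. Split when the vessel was inbound, emerges outbound and had time to stop, with limits tuned by port. Check the declarations, and time every boundary from travel time to the dock.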